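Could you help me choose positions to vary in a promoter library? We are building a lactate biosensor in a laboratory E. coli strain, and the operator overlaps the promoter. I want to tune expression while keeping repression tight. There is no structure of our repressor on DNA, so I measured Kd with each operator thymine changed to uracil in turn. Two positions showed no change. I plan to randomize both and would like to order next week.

Numbers like yours arise after protein and DNA have settled into their most favorable arrangement, which may differ once a methyl is gone. A flat uracil result can therefore hide a methyl the repressor recognizes, and library members with ordinary bases there could leak. How often this happens is unknown, so check both positions first.

1. For each, buy T:A, U:A, C:G and 5-methyl-C:G duplexes about 60 base pairs long, modifying just one half-site if the operator is palindromic.

2. Collect replicate affinities and set RT ln[Kd(C)/Kd(5-methyl-C)] beside RT ln[Kd(U)/Kd(T)], using 0.59 kcal/mol for RT at 25 °C.

3. Footprint singly end-labeled T, U and methylcytosine DNA with DNase I, unbound and fully bound. Changes absent from the unbound lanes point to rearrangement.

Keep the thymine wherever cytosine weakens binding and methylation restores it with a normal footprint. Keep it also if both cytosine versions lose specific binding, although the methyl's role is then unresolved. Where all four bind alike and footprints match, randomize, and still screen for repression, since A and G remain untested.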